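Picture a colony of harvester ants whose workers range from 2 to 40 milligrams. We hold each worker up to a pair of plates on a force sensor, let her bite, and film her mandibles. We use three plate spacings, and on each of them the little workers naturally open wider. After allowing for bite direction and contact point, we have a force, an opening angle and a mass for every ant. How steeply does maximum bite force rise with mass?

You might correct everyone with one force-angle curve. But the strongest angle can itself shift with size. That gaping little worker may be nearer her optimum than her big sister is, so a shared curve could push your exponent the wrong way.

Instead, fit the optimum within each size class and regress it on mass. Scale each size's curve to peak at one, divide each force by its curve's value at the filmed angle, and refit log force against log mass. Evidence for such shifts is thin, so let your own ants tell you the direction.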